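## Common Yorkie readouts mislead when TOR changes

In Drosophila wing discs, abnormally high TOR activity lowers two Yorkie (Yki) target readouts, DIAP1 protein (strongly) and bantam activity, so Yki looks inhibited. Yet Yki transcriptional reporters show no detectable change, and Yki stays bound at bantam.

In the wing pouch, low TOR misleads in the opposite direction. Yki becomes more nuclear and less phosphorylated at S168, so it looks activated while its targets fall. Under strong inhibition, expect to lose about half its binding at the diap1 enhancer. In both situations, transcriptional reporters are your best bet.

High TOR likely bypasses Yki, lowering DIAP1 after transcription. However, the protein and reporter patterns come from different drivers or mutant setups, so this is not a like-for-like comparison. Differences in strength or timing, or long-lived lacZ masking a modest decline, could contribute. Under low TOR, an unidentified factor may hold Yki and its partner Scalloped away from target genes together, or each may be blocked separately.

## What to measure

Use several reporters, such as fj-lacZ and the diap1 enhancer reporter 2B2C-lacZ. Do not rely on ex-lacZ alone, which can miss Gal4-driven TOR inhibition at 25°C yet respond to the stronger inhibition at 29°C.

If your conclusion rests on DIAP1 or bantam, image it together with a reporter using one driver and temperature, and run Yki RNAi alongside. Reporters that fall with your manipulation point to reduced Yki output, those that fall only with RNAi give no reason to blame Yki, and those that ignore RNAi are uninformative.

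When readouts conflict, chromatin immunoprecipitation is a workable addition, though it measures only binding. Use 150–200 discs per genotype, with IgG, unrelated-locus and Yki-knockdown controls, and expect two- to threefold enrichment at diap1 normally. For low TOR, induce disc-wide inhibition 8–10 hours before dissection.

Under high TOR, cell death can hide extra growth in a normal-sized disc. Stain for active caspase and co-express DIAP1, which causes no overgrowth alone but makes discs overexpressing Rheb throughout about three-quarters larger.

## How far this holds

The high-TOR pattern holds in larval wing discs with Rheb overexpression or Tsc1 loss. The latter also lowers DIAP1 and bantam in eye discs. The low-TOR pattern holds with genetic inhibition in the wing pouch, but is not evident in hinge, body wall, eye or leg. Insulin-pathway inhibition also makes Yki more nuclear, so check reporters before calling that activation. DIAP1 still tracks Yki output under low TOR, and both DIAP1 and bantam remain standard readouts for direct Hippo manipulation.

## The default

Whenever you change TOR, judge Yki by several knockdown-validated transcriptional reporters, and interpret DIAP1, bantam, localization and phosphorylation only alongside them.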